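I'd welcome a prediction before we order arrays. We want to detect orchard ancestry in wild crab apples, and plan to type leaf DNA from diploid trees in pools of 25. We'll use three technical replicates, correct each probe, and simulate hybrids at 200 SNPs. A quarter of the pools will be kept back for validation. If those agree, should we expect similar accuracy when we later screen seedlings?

Notice that your validation repeats the original measurement, whereas the eventual application uses a different one. A systematic error travels into any check made by the same means, so passing says little about performance elsewhere. For instance, protein export can be timed by unhooking fluorescent cargo inside cells. Starvation possibly delays the unhooking itself, and trying more cargoes on that hook would never tell you.

Your reserved pools are more cargo on the same hook. Salmon pools on arrays can overstate population differences after correction, perhaps because uncommon shared alleles vanish from the readings. I can't say how much this affects apples, but I suspect that real seedlings will be harder to classify than either set of pools predicts.

You can test for inflated Fst by typing some trees both separately and in pools, ideally trees unused in probe calibration. Keep the comparison population the same for both calculations. For the simulation, start by treating absent alleles as having frequency 0.025, and fixed ones 0.975. Draw a replacement for each frequency f from Beta(200f, 200(1 − f)), accepting only a move toward the other population. Base your forecast on a panel whose Fst has dropped by at least whatever excess the pools show.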